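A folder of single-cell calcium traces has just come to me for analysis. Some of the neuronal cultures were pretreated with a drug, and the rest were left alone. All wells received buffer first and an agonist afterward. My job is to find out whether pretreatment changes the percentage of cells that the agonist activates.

A quick count could make sensitized cultures look less responsive. If pretreatment makes buffer trigger real signals, my control-derived cutoff rises and hides agonist responders.

I'll first fix a ceiling above the pooled buffer noise of untreated wells and below clear responses. Using baseline-subtracted peaks, I'll score the agonist against each well's buffer mean + 3 SD, never letting that cutoff exceed the ceiling. I'll tally buffer responses above the ceiling separately. This needs a gap between noise and signal, and I'll check that nearby ceilings give the same conclusion.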